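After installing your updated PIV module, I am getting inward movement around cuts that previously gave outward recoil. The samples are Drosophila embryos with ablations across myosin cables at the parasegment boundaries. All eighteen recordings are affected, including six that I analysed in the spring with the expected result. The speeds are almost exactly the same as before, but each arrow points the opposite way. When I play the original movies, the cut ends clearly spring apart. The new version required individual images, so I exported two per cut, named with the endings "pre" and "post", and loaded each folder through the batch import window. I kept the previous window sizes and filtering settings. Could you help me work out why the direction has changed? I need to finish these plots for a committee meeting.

Your frames are most likely being loaded in reverse order. Alphabetically, "post" comes before "pre", so a batch import that sorts by filename would measure movement from the cut state back to the intact one. That gives nearly identical speeds with every arrow reversed.

To check, copy one spring pair, rename the images cut01_001 (pre) and cut01_002 (post), and rerun with the same settings. If the arrows point outward and match your spring result, rename and rerun all eighteen. This is better than multiplying the vectors by minus one, because their positions can depend on which frame comes first.

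If they still point inward, check whether the display or export reverses the vector signs. For the committee meeting, you can fall back on the previous version and your original movies.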